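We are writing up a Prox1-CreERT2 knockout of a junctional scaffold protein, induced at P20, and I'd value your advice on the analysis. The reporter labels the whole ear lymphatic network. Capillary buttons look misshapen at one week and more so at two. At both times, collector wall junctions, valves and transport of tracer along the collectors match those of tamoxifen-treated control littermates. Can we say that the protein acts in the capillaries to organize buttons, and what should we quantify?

Yes, that is the reasonable reading. I would hesitate if your deletion had wrecked the collectors, because capillaries feeding damaged collectors can lose their orderly buttons even without losing the gene. A network-wide knockout would then leave the site of action unresolved. Your collectors are intact and working both when the defect appears and as it worsens, so you can proceed with the usual analysis.

Trace capillaries from their blind ends in matched ear regions, and have someone unaware of genotype measure button length, spacing and orientation. Define normal ranges from the littermates separately for each age. Summarize each animal before comparing genotypes, since junctions from one ear are not independent replicates.

In the same figure, show your tracer data and the per-mouse fractions of collector junctions that are linear, thick or reticular, jagged, or discontinuous.

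If the measurements bear out your impression, write that the results support a local requirement in capillary endothelium. Sparse deletion would be needed only to ask whether each individual cell requires its own supply of the protein.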